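Remote loading is meant to pull a drug into ready-made vesicles using a chemical gradient. Heating should hasten entry, yet surfactant vesicles capture less doxorubicin hot than at room temperature, probably because the gradient escapes. An intervention intended to assist a process can, in excess, undermine what the process depends on.

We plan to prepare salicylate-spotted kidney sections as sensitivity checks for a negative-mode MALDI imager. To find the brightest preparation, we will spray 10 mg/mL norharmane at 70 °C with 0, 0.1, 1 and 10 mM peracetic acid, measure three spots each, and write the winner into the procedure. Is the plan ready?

It raises an aid in large jumps, so it could pass directly from ineffective to excessive. The oxidant is comparable to the heat, and the crystal coating, probably, to the gradient that suffers. Unlike heating those vesicles, however, adding oxidant is worthwhile at the right level. This screen would find little at 1 mM and a loss at 10 mM, and so enshrine a needlessly weak preparation.

Salicylate enhancement occupies a narrow band around 5 mM, where crystals are smallest and most even. Revise the levels to 0, 2, 3.5, 5 and 7 mM, since the exact peak is unknown. View each coating on kidney, not bare glass, and specify one that is fine and uniform and reproducibly raises m/z 137.02.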